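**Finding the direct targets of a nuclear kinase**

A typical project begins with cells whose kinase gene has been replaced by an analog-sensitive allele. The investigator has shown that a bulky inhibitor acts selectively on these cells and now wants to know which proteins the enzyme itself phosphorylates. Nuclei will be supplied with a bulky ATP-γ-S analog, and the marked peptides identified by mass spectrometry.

First express additional, tagged analog-sensitive kinase in the knock-in line. Confirm the increase by immunoblot and partner binding by immunoprecipitation. An allele that works for inhibition may, at native levels, label too faintly to reveal even established substrates. Extra enzyme can raise site recovery severalfold, but evidence is limited, so compare thiophosphate labeling with and without it. Since overexpression can introduce false targets, check candidates against inhibitor responses at native levels. Omit the supplement when the knock-in already labels strongly and specifically and recovers known substrates.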